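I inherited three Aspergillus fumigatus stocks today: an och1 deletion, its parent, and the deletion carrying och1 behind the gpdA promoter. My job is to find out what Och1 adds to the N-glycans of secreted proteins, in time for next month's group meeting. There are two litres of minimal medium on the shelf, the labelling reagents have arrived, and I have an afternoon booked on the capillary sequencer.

A quick run in that medium could have me reporting, wrongly, that Och1 adds nothing. The wild type makes no detectable Och1-dependent glycans there, although it does in Sabouraud broth.

I will therefore grow all three stocks in both media for three days at 37 °C. Using one broth batch and processing an uninoculated flask will account for foreign glycans. I want parental peaks, especially beyond Man9, that the deletion and blank lack and complementation restores. Wherever only the gpdA strain has them, the enzyme works and that medium probably leaves the native gene uninduced.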